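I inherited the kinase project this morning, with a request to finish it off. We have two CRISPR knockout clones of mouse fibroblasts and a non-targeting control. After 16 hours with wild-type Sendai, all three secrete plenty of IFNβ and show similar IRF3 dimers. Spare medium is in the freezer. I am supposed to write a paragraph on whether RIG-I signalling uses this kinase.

What could this experiment have detected? It would catch the loss of something as central as MAVS. But TRAF6-deficient fibroblasts make normal interferon with this virus despite having a signalling defect. That is one thinly replicated precedent, so I need to check our clones directly.

My priority is a side-by-side infection with wild-type Sendai and established strains lacking the C or V antagonist, at one dose and time. I'll add Newcastle disease virus and transfected in vitro-transcribed dsRNA, plus transfected long poly I:C for MDA5.

Meanwhile, I can thaw that medium for IL-6 and follow any drop with IκBα transcripts, since NF-κB could fail on its own. The IRF3 dimers also leave IRF7 untested, so I need early and late non-α4 IFNα transcripts and secreted IFNα.

If anything falls, I'll put the kinase back, retest with that stimulus, and compare viral replication.

For now, my paragraph will say that IFNβ was unchanged at this wild-type Sendai dose at 16 hours, and that a role downstream of RIG-I remains open.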